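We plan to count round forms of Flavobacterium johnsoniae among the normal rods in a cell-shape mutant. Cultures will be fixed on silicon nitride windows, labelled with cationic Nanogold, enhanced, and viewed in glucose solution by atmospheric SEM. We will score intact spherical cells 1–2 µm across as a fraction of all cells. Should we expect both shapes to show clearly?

Whenever a familiar stain is used on a new target, ask whether that target will give a much weaker signal, because it could then be scored as absent. A vector dilution that labels hippocampal neurons can leave Purkinje cells dark, for example, probably because they are harder to switch on. In your organism, that problem affects released vesicles, which are probably too small to collect enough gold and need an osmium-based membrane counterstain.

Your spheres, however, are whole cells, wider than the rods and bounded by an outer membrane just as they are. Neither class is a tiny target, so expect clear outlines of both. Use the ordinary 6 µM Nanogold for 20 minutes, enhance for ten, and count.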